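When a fraction of a system can deliver its full output, much can be lost before the output changes.

A healthy inner ear emits faint sounds, which are used to judge its outer hair cells. Some old mice produce nearly youthful emissions despite losing many of the corresponding cells. Nobody is sure why, but the survivors may suffice, or distant cells may contribute.

Likewise, mice engineered to lose a brain receptor can show almost normal staining and behaviour while many neurons in a region lack its currents. Stained cells probably mask their neighbours, and may be enough for the tasks. In both cases, a collective signal flatters a depleted population.

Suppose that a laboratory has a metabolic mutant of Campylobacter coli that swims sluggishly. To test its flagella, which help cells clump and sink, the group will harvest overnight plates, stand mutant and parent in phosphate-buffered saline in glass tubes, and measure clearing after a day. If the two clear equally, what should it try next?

Clearing is another collective signal, and could reach its limit with many contributors missing. Flagellated bacteria correspond to the surviving hair cells or neurons, and the cleared tube to the normal emission or behaviour. Equal clearing might therefore get damaged flagella declared intact.

The mouse cases call for examining single cells, and counting flagella by electron microscopy is useful here too. But the tube test itself may be improved. In the related C. jejuni, a partial defect missed in both saline and plain Mueller-Hinton broth can appear when the broth contains 0.002% Tween-20. The detergent may weaken adhesion, though this is untested.

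For C. coli, pilot all three liquids at an optical density of 1.0, with a strain lacking flagella as a control. Add 10 µL of 1% Tween-20 per 5 mL for the detergent tubes, and compare the top millilitre at the start and at 24 hours.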